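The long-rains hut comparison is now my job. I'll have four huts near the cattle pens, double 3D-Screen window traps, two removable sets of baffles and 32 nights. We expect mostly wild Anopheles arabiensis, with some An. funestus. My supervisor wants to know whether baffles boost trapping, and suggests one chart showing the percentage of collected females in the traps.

That chart needs counts beside it. Baffles can push the share up about 20 points, with fewer females in the room and no detectable trapping gain. Whether they merely limit entry or also redirect entrants remains unsettled.

Since other labs get mixed results, I'll test ours, rotating baffles and sleepers through concurrent huts. For each species, I'll model trap and room counts separately, allowing for hut, sleeper and date. I'll tell my supervisor that baffles boost trapping only if the baffled-to-open trap ratio's lower confidence limit exceeds one.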